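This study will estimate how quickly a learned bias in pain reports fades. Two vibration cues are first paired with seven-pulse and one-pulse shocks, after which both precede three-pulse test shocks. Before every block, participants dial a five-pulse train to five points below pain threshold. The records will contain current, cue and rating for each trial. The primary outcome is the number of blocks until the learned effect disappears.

A current that people set themselves can hurt considerably more when delivered at test. Despite the lower target and fewer pulses, most test shocks may be painful under either cue. We will therefore define extinction by the within-person cue difference in proportion painful, without requiring pain reports to become rare. Because evidence on the overshoot is limited, we will pilot the complete sequence, lowering the stimulus and repiloting until about half the test shocks hurt. Blockwise resetting offers no protection, so we will plot ratings beside currents and treat a joint rise as possible overcorrection.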